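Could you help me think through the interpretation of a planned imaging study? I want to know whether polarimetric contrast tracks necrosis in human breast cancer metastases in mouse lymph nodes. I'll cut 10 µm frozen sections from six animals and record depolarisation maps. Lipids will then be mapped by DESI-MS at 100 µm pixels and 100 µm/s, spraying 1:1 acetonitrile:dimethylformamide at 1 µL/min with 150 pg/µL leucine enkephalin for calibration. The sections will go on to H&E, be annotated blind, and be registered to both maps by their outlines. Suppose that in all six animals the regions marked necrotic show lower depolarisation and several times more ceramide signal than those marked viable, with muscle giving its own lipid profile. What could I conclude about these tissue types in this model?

DESI works by wetting a small spot of tissue, dissolving readily extracted molecules and carrying them off in secondary droplets. With 1:1 acetonitrile:dimethylformamide, it mainly removes lipids and small metabolites, leaving the protein framework and nuclei in place. Your settings deliver roughly 17 nL over one second per pixel, and much of that evaporates or leaves the surface.

Could that exposure compromise the later annotation? It would have to strip tissue or erase the features that distinguish intact tumour nuclei, necrotic debris and muscle fibres. This solvent mixture preserves those features, and routine H&E processing itself extracts lipids in alcohol and xylene. The depolarisation maps are also recorded before spraying. Staining the same sections is therefore sound, and gives you better correspondence than adjacent sections would.

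With that result in all six animals, you could conclude that necrotic tumour in this model is consistently less depolarising than viable tumour in 10 µm frozen sections, and that it has a distinct, ceramide-rich lipid signal. Muscle would be distinguishable from both by its lipid profile. Blind histology supplies the tissue identities independently, and the ceramide signal adds chemical support, since ceramides commonly accumulate during cell death. Polarimetric contrast would therefore track necrosis at the regional scale your maps resolve. Report the paired necrotic and viable values for each animal, with the ceramide difference expressed as relative ion signal.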